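How often is a weak result just an early one? I have been reading about mutant worms, insensitive to touch, that stay clumped after washing while normal worms head towards an odour. Judged on the normal worms' clock, they probably get too little credit for their attraction.

Then there are thick, cool spinal slices, where the blocker ZD7288 can take over an hour to suppress a current, probably partly through slow penetration. Exposures copied from thin slices make neurons seem indifferent to it. The mechanisms differ, but both tests stop before the laggard has had its chance.

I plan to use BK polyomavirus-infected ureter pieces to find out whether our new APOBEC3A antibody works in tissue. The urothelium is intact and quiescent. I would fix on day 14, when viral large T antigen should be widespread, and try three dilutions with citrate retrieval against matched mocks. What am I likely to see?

I am setting my clock by the first thing to appear, so a later event could pass for a failed one. Viral antigen is my normal worm or thin slice, and the host response is my laggard. I should expect nearly blank sections at every dilution, and might throw out a good antibody.

In this tissue, detectable APOBEC3 comes with late cell damage, well after viral protein. I will fix infected and mock pieces around day 21, check several levels for dissolving nuclei and extruding cells, and judge the antibody on the virus-negative cells beside them, where most staining should be.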